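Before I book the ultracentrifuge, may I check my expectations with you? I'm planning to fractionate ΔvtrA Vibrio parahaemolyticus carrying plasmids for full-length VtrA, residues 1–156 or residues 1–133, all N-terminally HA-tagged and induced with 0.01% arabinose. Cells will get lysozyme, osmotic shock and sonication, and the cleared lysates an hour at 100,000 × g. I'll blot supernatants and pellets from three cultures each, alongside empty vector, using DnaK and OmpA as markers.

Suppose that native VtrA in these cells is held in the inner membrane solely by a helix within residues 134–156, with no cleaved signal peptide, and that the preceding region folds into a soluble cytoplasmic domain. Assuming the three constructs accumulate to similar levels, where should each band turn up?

The HA tag sits at the N-terminus, where it could matter if targeting relied on a cleaved signal peptide. Here, though, the anchor is an internal helix more than 130 residues away. Nine hydrophilic residues are very unlikely to disrupt it or supply an anchor of their own, and all three constructs share them.

Full-length VtrA and 1–156 both retain the helix, so they should appear mainly in the 100,000 × g pellet with OmpA. The 1–133 fragment should be in the supernatant with DnaK, running slightly below 1–156, and the empty-vector lanes should have no specific HA band. Go ahead and book the spin.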